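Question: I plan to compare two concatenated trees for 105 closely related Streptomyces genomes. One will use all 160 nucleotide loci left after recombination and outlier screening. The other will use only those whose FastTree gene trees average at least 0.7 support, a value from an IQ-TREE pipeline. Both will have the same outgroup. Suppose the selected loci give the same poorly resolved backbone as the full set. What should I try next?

Best answer: Your selection rule pairs one tool's limit with another tool's output. When tools score the same evidence differently, such a rule can end up rejecting almost nothing, and a comparison with and without it becomes a comparison of two nearly identical things.

FastTree's SH-like supports sit well above IQ-TREE's SH-aLRT supports on this sort of data, probably owing to the poorer fit of its fixed model. Your selected set could hold about 150 of the 160 loci. Matching trees would then tempt you to dismiss a filter that you had barely applied.

Count the survivors first. If nearly all pass, rescore with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, take the mean over every internal branch, including zeros, and divide by 100. The 0.7 that does so little under FastTree should now remove around half. Rebuild the concatenated tree in IQ-TREE, with model selection and several independent searches. A better backbone isn't guaranteed, but this is the tree to compare with the full set.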